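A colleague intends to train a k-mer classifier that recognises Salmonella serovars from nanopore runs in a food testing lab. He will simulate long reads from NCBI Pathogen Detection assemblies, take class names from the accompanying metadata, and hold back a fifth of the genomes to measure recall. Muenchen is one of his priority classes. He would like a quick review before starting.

Most people would train first and then tune the model until the held-out errors shrink. Here the training and test sets share a weakness that tuning cannot fix. About a twentieth of assemblies stored as Muenchen receive a different name, typically Valdosta, from a local run of SeqSero2, the very program behind the stored calls. The classifier could be rewarded for calling them Muenchen and penalised for telling them apart.

He should run SeqSero2 on the assemblies and their original reads before splitting the data. Doing so for every class will show whether other serovars are affected, which cannot be assumed either way. Labels reproduced by both runs can stay, while split calls need their antigen genes examined. Multiple bettercallsal calls with SISTR quality warnings mark probable mixtures for removal. The remaining renamed genomes need antigen gene, core genome MLST and pangenome trees with references for both names. Even unanimous support is only a provisional basis for relabelling.

My recommendation is to proceed with the reproduced labels and keep disputed genomes out of both sets until those checks are finished.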